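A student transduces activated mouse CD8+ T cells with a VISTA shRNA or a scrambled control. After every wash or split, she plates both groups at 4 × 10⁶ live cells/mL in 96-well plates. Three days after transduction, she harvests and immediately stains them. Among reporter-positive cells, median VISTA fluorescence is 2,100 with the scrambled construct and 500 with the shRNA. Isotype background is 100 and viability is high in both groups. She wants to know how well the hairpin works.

Surface VISTA readings from activated mouse CD8+ cells depend on how densely the cells were cultured, so read the plating details before answering.

**1. When can handling alone produce low VISTA staining?**

It happens when cells are reseeded at less than about 3 × 10⁶/mL, an approximate boundary drawn from one laboratory's work. The protein then leaves the surface within a day, and even control cells can look silenced. A routine expansion split or a dilute overnight rest is enough.

**2. Could that account for this student's result?**

No. Both groups were always plated at 4 × 10⁶/mL and went directly from their wells into the stain. The scrambled cells are also healthy and clearly positive. She can attribute the difference to the hairpin in the ordinary way, with no change to her cultures.

**3. What should she report?**

She should subtract background and compare with the control: knockdown = 1 − (500 − 100)/(2,100 − 100) = 0.80. The hairpin lowered surface VISTA signal by about 80% in transduced cells in this experiment.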